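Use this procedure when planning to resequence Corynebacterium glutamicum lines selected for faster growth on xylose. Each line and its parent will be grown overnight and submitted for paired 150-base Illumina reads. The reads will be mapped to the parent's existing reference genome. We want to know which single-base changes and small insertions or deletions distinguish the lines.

Use ordinary bead beating. Physical lysis is a concern when this organism's DNA must stay long for PacBio assembly, and a Zymolyase buffer with mixed detergents and DTT is one way to meet that need. Illumina library preparation cuts DNA to a few hundred bases, so fragments of several kilobases are already longer than necessary.

1. Grow each line and the parent from single colonies. Clonal cultures make variants easier to interpret, and the parent reveals differences that predate selection.
2. Pellet 1 to 2 ml of each culture and remove the medium, so that it doesn't dilute the lysis reagents.
3. Resuspend in the lysis buffer from a bacterial DNA kit and transfer to tubes with 0.1 mm beads. Small beads break the tough envelope efficiently.
4. Beat for the time the kit specifies, cooling between bursts to prevent overheating. Treat every sample alike to keep yields comparable.
5. Spin down the beads and debris, which would clog the column, and treat the supernatant with RNase A to remove RNA.
6. Bind, wash and elute as the kit directs. Include the drying spin, because residual ethanol inhibits library enzymes.
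7. Measure DNA by fluorometry, which is more specific than absorbance, and check it on a gel. Accept a smear in the kilobase range, since the next step will shorten it anyway.
8. Fragment the DNA and prepare indexed libraries, so that samples can share a run. Aim for about 50-fold coverage, or roughly 165 Mb per 3.3 Mb genome, to support confident calls.
9. Trim adapters, map the reads and call variants. Remove any also found in the parent, leaving the changes acquired during selection.

Submit every bead-beaten sample that meets the facility's concentration and purity requirements.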